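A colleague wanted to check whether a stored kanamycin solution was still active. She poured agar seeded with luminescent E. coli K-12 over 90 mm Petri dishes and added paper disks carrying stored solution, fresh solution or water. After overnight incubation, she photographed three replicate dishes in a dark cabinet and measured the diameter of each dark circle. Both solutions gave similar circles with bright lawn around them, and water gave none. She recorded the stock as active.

Her measurement is a diameter taken from an image, so the light outside each circle cannot obscure the darkness inside it. The glowing lawn simply marks the boundary she needs.

Seeded agar causes trouble when a reader reduces an entire well to one number. A poorly diffusing antibiotic can then leave a rim of survivors bright enough to hide a producing colony. For that kind of screen, one adds the reporter in broth and, because live colonies also compete with it, accepts only background readings at 24 to 48 hours.

She summed no light, and her disks held no competing organisms. Kanamycin is also water-soluble and routinely tested by disk diffusion. There is no reason to switch to broth or to demand a completely dark dish.

Her conclusion stands. She should record the amount loaded per disk and the mean and spread of the diameters, comparing stored and fresh solution within each dish. Zone size is fairly insensitive to small losses of potency, but it answers her question about whether the stock still works.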